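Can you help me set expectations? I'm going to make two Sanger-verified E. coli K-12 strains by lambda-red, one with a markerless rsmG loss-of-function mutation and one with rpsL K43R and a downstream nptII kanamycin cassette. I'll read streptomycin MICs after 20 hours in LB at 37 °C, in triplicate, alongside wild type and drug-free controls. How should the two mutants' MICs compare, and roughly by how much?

Let's start with what we actually read, which is turbidity after 20 hours. It tells us whether the ribosomes kept working well enough in streptomycin for the culture to grow. Losing RsmG removes a methyl group from G527 of 16S rRNA, near the drug's binding site, and weakens its action modestly. K43R alters ribosomal protein S12 at that site and makes the ribosome largely insensitive.

Could something else give us that growth? Only the rpsL strain carries nptII, so we should consider cross-resistance. Its enzyme phosphorylates kanamycin and neomycin, but streptomycin is structurally different and isn't a meaningful substrate. Tn5 does carry a separate streptomycin resistance gene, but an ordinary nptII cassette doesn't include it. If we had the cassette without K43R, we would expect an essentially wild-type MIC.

The cassette's position also deserves a thought, because rpsL is followed by rpsG, fusA and tufA, and an insertion could alter their expression. That might slow growth or shift the MIC by a dilution or so, but it would need to move it by tens of times or more to confuse this comparison. K43R itself usually costs little fitness, and the drug-free wells would expose a defect severe enough to hide growth at 20 hours. A cassette-only strain would matter only if we wanted to interpret small differences.

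So we should expect K43R to be far more resistant than the rsmG mutant. As rough estimates in LB, wild type should be around 4–16 µg/ml, rsmG about two to eight times higher, and K43R above 1,000 µg/ml, often by a wide margin. That puts the mutants roughly thirtyfold to several hundredfold apart. Let's run twofold dilutions from 1 to 4,096 µg/ml and report K43R as a lower bound if it grows in the top well.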